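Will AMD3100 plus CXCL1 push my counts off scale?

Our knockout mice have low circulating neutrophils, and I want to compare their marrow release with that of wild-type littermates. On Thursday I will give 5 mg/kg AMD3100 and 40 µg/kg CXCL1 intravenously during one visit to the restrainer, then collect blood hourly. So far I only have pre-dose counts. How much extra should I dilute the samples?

Blood counts climb because AMD3100 loosens marrow retention while CXCL1 drives neutrophils out. The effects approximately sum, reaching 10 to 14 times baseline in normal mice, so double your single-agent dilution.

Change Thursday's timing, though. Those doses delivered together can kill mice rapidly, wild-type littermates included. Administer AMD3100 and return 20 minutes later for CXCL1, which has caused no apparent harm. Support for this warning is limited and experience elsewhere is mixed. Verify tolerance in a few of your own animals, staying with them after CXCL1 and applying predefined humane endpoints.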